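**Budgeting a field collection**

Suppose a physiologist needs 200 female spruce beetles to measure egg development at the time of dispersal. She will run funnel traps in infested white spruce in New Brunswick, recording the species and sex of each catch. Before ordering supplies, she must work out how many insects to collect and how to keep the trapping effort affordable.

The largest saving comes from the bait. Buying the commercial Atlantic lure seems natural, but in such stands it forfeits roughly three-quarters or more of the spruce beetles obtainable with MCOL, seudenol and spruce terpenes. That blend raises catches of both sexes and takes under a fifth as many of the predator *Thanasimus dubius*. Whether it succeeds by resembling the eastern beetles' pheromone or by being stronger everywhere is unresolved, so collectors in other regions should compare lures locally before adopting it.

Each trap needs racemic MCOL and racemic seudenol, each dispensing 2 to 4 mg a day, and terpenes dispensing 120 to 130 mg a day, all rated at 25°C. Frontalin is left out.

The budget then follows. Females make up about a quarter of the spruce beetles caught, so 200 females require about 800 spruce beetles. Eastern larch beetle can form a quarter of the *Dendroctonus* catch, raising the target to about 800 ÷ 0.75. She should order the blend and plan to identify roughly 1,100 specimens.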